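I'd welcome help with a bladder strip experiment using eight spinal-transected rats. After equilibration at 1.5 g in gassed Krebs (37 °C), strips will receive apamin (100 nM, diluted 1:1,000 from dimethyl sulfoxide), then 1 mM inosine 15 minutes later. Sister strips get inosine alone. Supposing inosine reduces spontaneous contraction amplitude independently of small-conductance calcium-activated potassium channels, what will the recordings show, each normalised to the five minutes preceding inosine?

Only the apamin strips receive dimethyl sulfoxide, so a solvent effect could in principle separate the groups. The final concentration is 0.1%, however, and appreciable relaxation of smooth muscle generally needs roughly ten times that. Any small, steady effect is also present during the reference period and largely divides out.

The method relies on strips having sustained spontaneous activity that is large enough for inhibition to be measured. Bladder from spinal-transected rats suits this well, because it typically develops prominent phasic contractions. Apamin should enlarge them by removing a brake on excitability, although the increase may differ from that in normal bladder. At 100 nM it should leave the activity phasic and still open to inhibition by other routes.

The remaining concern is that amplitude might still be climbing during the reference period, 10 to 15 minutes after apamin, which would make inosine look weaker. Most of apamin's effect should have developed by then, and a residual drift of a few percent could not conceal a substantial inhibition.

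The raw recordings should therefore show larger contractions after apamin, followed by a fall in amplitude when inosine is added to either set of strips. Once each is normalised to its own pre-inosine period, both should drop from 100% to about the same level. As an illustration, if inosine alone lowers amplitude to 60%, the apamin strips should also reach roughly 60%, even though their contractions may remain larger in grams.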